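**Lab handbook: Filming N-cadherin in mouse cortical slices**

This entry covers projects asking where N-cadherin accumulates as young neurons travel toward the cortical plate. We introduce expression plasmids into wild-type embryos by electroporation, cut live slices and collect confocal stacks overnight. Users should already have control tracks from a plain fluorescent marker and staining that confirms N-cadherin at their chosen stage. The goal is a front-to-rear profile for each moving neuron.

A profile made with the first plasmid to hand may come from a neuron that the plasmid has stopped. Surplus intact cadherin can block movement, and adhesion-deficient versions with tails can act as dominant negatives, even in cells of normal shape.

1. **Put the fluorescent protein where the tail was.** Leave only the short charged stretch after the transmembrane segment. An extra tail probably takes catenins from endogenous N-cadherin, so do not preserve it for the sake of targeting.
2. **Take out EC2–EC4 as well.** Preserve the signal peptide, prodomain, EC1, EC5 and membrane span. The product should reach the surface and pair with resident cadherin without gripping adjacent cells.
3. **Prefer induction as migration begins.** Continuous expression means longer exposure and needs its own tolerance check.
4. **Judge behavior in the brightest neurons.** Dose-dependent harm should show there first. Assess departure, speed, direction and any chain formation against neighbors without the reporter. Include slices expressing a tail-bearing, ectodomain-deleted cadherin to confirm that the assay detects a block.
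5. **Establish what the signal follows.** Require colocalization and co-immunoprecipitation with full-length N-cadherin under a second tag, because a harmless reporter could still be uninformative.
6. **Add a membrane label.** Otherwise, Golgi and vesicles can pass for surface accumulations.
7. **Divide each neuron into thirds along its direction of travel.** Express front, middle and rear intensities as fractions of their sum to allow for differing brightness. Tabulate rest and elongation separately so that transient enrichment is not averaged away.

This design has only modest support, from fish cerebellar neurons, and the benefit of removing the tail has not been isolated. Steps 4 and 5 decide whether it suits mouse cortex. Do not use it in N-cadherin knockouts, for rescue or to examine tail regulation directly. When exact native proportions matter, tag the endogenous gene.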